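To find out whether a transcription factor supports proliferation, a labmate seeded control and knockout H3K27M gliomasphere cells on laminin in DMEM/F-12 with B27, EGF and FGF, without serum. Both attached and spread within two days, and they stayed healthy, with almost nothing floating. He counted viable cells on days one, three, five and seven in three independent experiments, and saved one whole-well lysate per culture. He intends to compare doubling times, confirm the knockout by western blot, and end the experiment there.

The medium is the deciding detail, since it contains growth factors and no serum. These cells flattened because they were given laminin to grip, and they are still growing under stem conditions.

Flattening calls for more patience when serum is driving differentiation. There, both genotypes attach and go through weeks of cell death, after which controls alone may regrow spheres. That experiment needs a sphere count at four to five weeks and separate harvests of floating and attached cells, because attached controls can silence the factor. His cultures face no such pressure, show no die-off, and contain no second fraction. A one-week growth curve and whole-well lysates are appropriate, and he can finish as planned.

1. He should check that the wells were below confluence at each count used, since crowding slows growth and can narrow a real difference.
2. He should plot the natural logarithm of viable cell number against time for each culture. Starting from the day-one count keeps differences in attachment out of the growth estimate.
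3. He should fit a line to the straight portion of each plot. Doubling time equals 0.693 divided by the slope.
4. He should average technical replicates within each experiment, then compare genotypes across the three experiments, pairing cultures that were set up together.
5. He should run equal amounts of protein from the saved lysates, with a loading control, to confirm that the factor is present in controls and absent from knockouts.
6. If growth differs, he should restore a guide-resistant copy of the gene to check that the effect is specific.

He can then report the doubling times, with their uncertainty, as a measure of proliferation in stem medium. Nothing about that question requires keeping the plates beyond day seven.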